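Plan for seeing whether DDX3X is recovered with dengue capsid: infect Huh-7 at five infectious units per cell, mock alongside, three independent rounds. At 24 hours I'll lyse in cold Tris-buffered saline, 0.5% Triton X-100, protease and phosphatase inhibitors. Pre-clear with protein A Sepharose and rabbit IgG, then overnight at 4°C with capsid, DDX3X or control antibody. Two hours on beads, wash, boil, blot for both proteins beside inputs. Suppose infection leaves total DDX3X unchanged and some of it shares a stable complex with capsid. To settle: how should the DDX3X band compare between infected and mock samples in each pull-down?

I'll start with what each antibody has available to catch. The capsid antibody has a target only in infected lysate, so it can bring down DDX3X specifically only there. The DDX3X antibody has the same total amount of target in both lysates, and should collect it whether or not capsid is attached.

Does anything else differ between infected and mock? Infection supplies viral RNA, and both proteins bind RNA, so they could be recovered together by sitting on the same strand. The mock wouldn't cancel this, because it has no capsid to pull the RNA down. With such a basic protein and no nuclease, I think some bridging is plausible. However, a stable complex is already assumed, and bridging would only add to the band in the same lane. It would matter for a claim of direct binding, which would need RNase treatment and ideally purified proteins, but it doesn't change the predicted pattern.

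I also wonder whether equal total DDX3X means equal recoverable DDX3X. Infection could shift some into Triton-insoluble material, or capsid could cover the antibody's epitope. Either would have to affect a substantial share of this abundant, largely soluble protein to visibly weaken the band. With only some of it in the complex, that seems unlikely, and inputs taken from the cleared lysate would reveal a solubility shift.

So in the capsid pull-down, I expect a DDX3X band from infected cells and none, or only background, from mock. In the DDX3X pull-down, I expect strong DDX3X bands of about equal intensity, with capsid accompanying them only in the infected sample. The control antibody should give little or no DDX3X in either, and the DDX3X inputs should match. The band recovered with capsid will probably be weaker than the directly precipitated one, since it represents only the associated fraction.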